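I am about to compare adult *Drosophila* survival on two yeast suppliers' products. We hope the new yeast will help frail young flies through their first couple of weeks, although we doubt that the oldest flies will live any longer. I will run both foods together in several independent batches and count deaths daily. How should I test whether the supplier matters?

Most people would reach for logrank, but late deaths can dilute a benefit confined to young flies. Your expected timing is unproven, so first plot mortality against age in a pilot. If the gap appears early and then closes, prespecify the generalized Wilcoxon test, which emphasizes early deaths:

`survdiff(Surv(day, dead) ~ yeast + strata(batch), data = flies, rho = 1)`

Keep logrank primary if the pilot suggests proportional or late effects. Report both tests, and judge the benefit's size from the Kaplan-Meier mean difference and its confidence interval.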